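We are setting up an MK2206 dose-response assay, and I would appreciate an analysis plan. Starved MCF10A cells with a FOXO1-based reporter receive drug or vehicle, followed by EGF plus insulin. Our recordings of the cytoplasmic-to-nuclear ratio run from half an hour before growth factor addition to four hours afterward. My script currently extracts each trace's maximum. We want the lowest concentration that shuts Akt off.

Trace maxima will make complete inhibition look partial. With this stimulus, the reporter briefly leaves the nucleus even when Akt is blocked, and becomes specific only after an hour or so.

Change the script to report median ratio across minutes 90-240, less the prestimulation median. Add unstimulated wells and a fully effective ipatasertib control. Accept the window if ipatasertib and high-dose MK2206 both hold the change near zero throughout it while vehicle stays high. Then choose the lowest concentration that reaches the bottom of the curve, near or below unstimulated scores.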